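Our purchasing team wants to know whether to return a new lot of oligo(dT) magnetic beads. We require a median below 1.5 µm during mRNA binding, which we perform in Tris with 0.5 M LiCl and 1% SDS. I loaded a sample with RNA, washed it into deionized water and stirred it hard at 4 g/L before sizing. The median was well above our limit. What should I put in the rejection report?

Hold the report until you have measured in binding buffer. At that concentration, loaded beads can agglomerate to roughly 6 µm within minutes in vigorously stirred water. High-salt buffer with SDS keeps them near 1.1 µm, contrary to simple charge-screening arguments, so you could be rejecting a good lot.

Probe-sonicate loaded beads in your buffer, using one minute at about 50 kW/m³ for 0.4 L. Size them immediately and every five minutes while stirring. Confirm by microscopy, because other bead products may behave differently, and judge the lot on those readings.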